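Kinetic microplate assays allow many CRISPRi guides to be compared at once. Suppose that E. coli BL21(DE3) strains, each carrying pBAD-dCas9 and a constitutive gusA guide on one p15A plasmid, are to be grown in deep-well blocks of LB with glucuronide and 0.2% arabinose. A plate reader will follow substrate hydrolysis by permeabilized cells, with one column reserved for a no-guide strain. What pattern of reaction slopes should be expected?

The slopes will be shallow throughout, including the no-guide column. At this concentration, arabinose depresses GusA activity independently of any guide. Neither continuous reading nor division by a matched control restores the range needed for ranking.

The remedy is to grow the cells with glucuronide but without arabinose. Control slopes are then steep, and the best guides reduce them about 100-fold, probably through leaky dCas9 expression. Pilot a few guides with and without arabinose, including no-guide wells grown without glucuronide as a baseline. When good guides approach that baseline uninduced, prepare every screening block without arabinose.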